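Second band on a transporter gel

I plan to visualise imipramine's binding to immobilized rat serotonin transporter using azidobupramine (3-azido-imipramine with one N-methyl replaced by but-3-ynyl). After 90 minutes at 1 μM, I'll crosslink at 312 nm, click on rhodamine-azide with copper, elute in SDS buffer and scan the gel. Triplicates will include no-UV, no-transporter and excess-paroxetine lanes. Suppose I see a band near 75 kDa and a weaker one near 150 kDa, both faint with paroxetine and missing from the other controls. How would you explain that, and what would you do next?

If I follow a probe molecule, it first has 90 minutes to find the antidepressant pocket. Could its additions keep it out? The azide sits where clomipramine carries chlorine, and the amine remains protonatable. Affinity may fall, but even a 1 μM dissociation constant would give roughly half occupancy. Protection by paroxetine also suggests that the immobilized transporter still has a folded pocket.

Under UV, the probe gets one chance to attach, so it cannot itself bridge two transporters. Its host then meets copper-generated oxidants and SDS. Unfolding no longer loses the label, but this hydrophobic protein can stick or crosslink to a neighbour. Any capture antibody could also run near 150 kDa if unreduced, but I would expect it in the no-transporter lane too.

I therefore read 75 kDa as specifically labelled monomer and 150 kDa as most likely an SDS-resistant transporter dimer, possibly formed during handling, so it doesn't establish native dimerisation. Next I would immunoblot for the transporter to confirm both bands and equal recovery with paroxetine, then compare elution at 37°C with heating, with and without reductant. Finally, I would titrate paroxetine and imipramine, expecting both bands to fade together.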